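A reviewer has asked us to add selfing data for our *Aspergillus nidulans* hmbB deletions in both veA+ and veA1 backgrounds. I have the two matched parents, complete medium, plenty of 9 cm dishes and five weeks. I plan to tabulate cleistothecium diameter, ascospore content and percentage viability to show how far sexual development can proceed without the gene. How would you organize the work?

Make the agar deep, 40–45 mL per dish, and keep tape off all four strains for the whole incubation. In either veA background, the deletion produces only barren or small, spore-poor cleistothecia on taped or ordinary unsealed plates. Your table would show about half the attainable diameter and a tenth or less of the attainable spore content, and nothing about the parents would alert you.

Inoculate so that each colony has an open edge, put the lids on, and incubate in a dark 37 °C incubator. Look along the perimeter for the few mutant cleistothecia that attain normal size, and give them their own row, apart from the miniatures.

Try collecting between weeks two and four, although the optimum is uncertain. Older veA+ mutant cleistothecia hold more spores but lose viability, and even in this window you should expect only around ten live spores each, or fewer. Spread thousands of counted mutant spores, pooling fruiting bodies if you must.

Pour the deep plates this week, and state the volume, closure, age and sampling position in the table legend.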